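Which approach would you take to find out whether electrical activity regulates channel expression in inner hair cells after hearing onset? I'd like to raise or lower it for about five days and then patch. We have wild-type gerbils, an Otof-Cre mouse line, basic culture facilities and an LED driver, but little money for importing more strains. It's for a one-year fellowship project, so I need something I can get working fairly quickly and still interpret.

I would culture apical coils from your gerbils at P18 to P24 and vary the resting transducer current. Their inner hair cells stay recordable for about a week, but ordinary medium is already a low-activity condition. Its millimolar calcium closes most resting transducer channels, removing a depolarisation that maintains maturity, so BK fades by about day 5 and the immature inward rectifier returns.

Use collagen-coated coverslips at 37 °C in DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin. To raise activity, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking it for your medium. Compare this with ordinary medium, low calcium plus 50 µM d-tubocurarine to block transduction, and fresh, age-matched tissue. Low calcium should preserve more BK, and the blocker should cancel that. The cheapest direct depolarisation is 40 mM potassium, with equal added NaCl as the control, though it preserves BK less well. Timings are approximate, so pilot this first.

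Record BK and KCNQ currents at a fixed cochlear position, blind to treatment, using about 100 nM iberiotoxin and 10 µM XE991 in separate cells. Whether KCNQ changes in culture is uncertain. Look for the inward rectifier with hyperpolarising steps from -64 mV. Plan on roughly six to eight animals per group, adjust after the pilot, and treat the animal as the replicate. Add BK staining to help separate expression from gating changes.

If cultures fail, use one-sided silicone earplugs from about P16 to P21, check the fit daily, and patch acutely. Expect roughly 20 to 40 dB of attenuation, and confirm it with auditory brainstem responses if you can. If plugs won't stay in, malleus removal gives a larger, more reliable loss, though it is irreversible. Compare with the opposite ear and with sham littermates, since efferent pathways link the ears. Apply for animal approval now, as that may be your slowest step.

Plugging leaves the resting transducer current intact, so a negative result only speaks to sound-driven activity. To raise activity in vivo, give another group moderate broadband noise at about 70 to 75 dB SPL, checking that thresholds and ribbon counts stay normal.

Optogenetics is better if you need cell-specific, patterned stimulation, but Otof-Cre also needs a Cre-dependent opsin, from a line such as Ai32 or an AAV. With breeding and light delivery to solve, I would only pursue it if a neighbour already has the mice.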